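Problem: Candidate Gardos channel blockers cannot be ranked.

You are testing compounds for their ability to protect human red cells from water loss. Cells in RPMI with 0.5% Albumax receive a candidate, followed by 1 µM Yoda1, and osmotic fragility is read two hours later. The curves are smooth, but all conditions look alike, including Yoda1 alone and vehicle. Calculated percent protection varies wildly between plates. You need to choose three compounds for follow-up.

Extend the incubation to 6 and 24 hours, and establish that Yoda1 alone separates from vehicle before ranking anything. In RPMI/Albumax, expect no separation for roughly 3 hours and the first detectable dehydration near 6. At two hours, your protection formula divides by little more than noise.

Alongside, expose cells to 1 µM Yoda1 or vehicle for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. A prompt shift there identifies the medium as the source of the delay. Without one, investigate your Yoda1 and lysis assay.

Fit each curve for its half-lysis tonicity, C50, and subtract the donor- and time-matched value without Yoda1 to get ΔC50. Pick a time when Yoda1 alone gives a clearly negative value, and confirm water loss by wet and dry weights. Then calculate percent protection as 100 × [1 − ΔC50(with blocker)/ΔC50(without blocker)].

Support for this timing is modest, so try the controls alone before repeating the screen. If you raise the dose or add calcium, work out the time course again.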